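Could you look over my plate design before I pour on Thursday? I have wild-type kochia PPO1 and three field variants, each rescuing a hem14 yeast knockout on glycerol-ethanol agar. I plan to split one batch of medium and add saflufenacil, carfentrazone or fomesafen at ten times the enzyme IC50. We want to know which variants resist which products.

First find, for each herbicide separately, a pH and dose that nearly stop wild type. At ten times the IC50 everything may grow, because yeast can need hundreds of times that value. One batch of medium is also a poor fit, since acidity strengthens saflufenacil but weakens carfentrazone. Start saflufenacil at 500 µM and pH 3, and carfentrazone at 100 µM and pH 6, then check twofold steps at both pH values. Fomesafen may fail at either pH despite inhibiting the enzyme. Call a variant resistant only where wild type is suppressed.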